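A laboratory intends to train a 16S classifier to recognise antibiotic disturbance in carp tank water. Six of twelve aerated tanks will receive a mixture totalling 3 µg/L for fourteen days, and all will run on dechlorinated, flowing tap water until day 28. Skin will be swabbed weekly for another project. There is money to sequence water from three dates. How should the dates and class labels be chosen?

Half of this experiment takes place after the stimulus has gone. Whenever affected members of a population are being lost, late samples increasingly represent the unaffected ones. After a vital gene is deleted in mouse sperm precursors, for example, deficient cells die, and a delayed collection mainly finds cells that escaped deletion.

Here the population is the suspended bacteria, and water exchange probably removes both them and the drugs. Late samples labelled by treatment history would offer ordinary water as examples of disturbance, so the classifier might learn tank identity instead.

The timing cannot be deduced from that principle. In such tanks, the water's shift can fade within a week of washout despite persistently altered skin, and at this dose it can take two weeks to appear clearly. Choose days 0, 14 and 21, and sequence day 14 first. In the training tanks, calculate Bray–Curtis dissimilarities at equal depth and run PERMANOVA against same-day controls. Label baselines and controls undisturbed, and treated day 14 water disturbed once divergence is confirmed. Give day 21 the label "no detectable disturbance" unless it still diverges.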